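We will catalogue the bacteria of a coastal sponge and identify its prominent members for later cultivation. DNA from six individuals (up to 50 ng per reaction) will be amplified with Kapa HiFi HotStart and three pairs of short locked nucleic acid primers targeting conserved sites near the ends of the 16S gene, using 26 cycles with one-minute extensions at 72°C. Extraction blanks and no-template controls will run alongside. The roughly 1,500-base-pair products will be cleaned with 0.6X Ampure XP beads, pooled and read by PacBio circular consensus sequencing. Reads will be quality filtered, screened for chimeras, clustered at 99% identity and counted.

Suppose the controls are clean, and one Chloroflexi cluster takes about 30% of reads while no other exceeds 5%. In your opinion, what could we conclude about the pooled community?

Amplicon sequencing counts the 16S gene copies that are extracted and amplified. Locked nucleic acids let short primers bind stably to small conserved sites, and using three pairs broadens coverage. Circular consensus sequencing then gives nearly full-length reads accurate enough for clustering at 99%, while chimera screening and clean controls address the main sources of spurious clusters.

Read share can differ from cell share because taxa vary in gene copy number and amplification efficiency. The question is whether that could turn a minor member into this clear leader. An organism making up 3% of cells would need roughly a fourteenfold advantage over the rest to reach 30% of reads. Chloroflexi generally carry few rRNA operons, so copy number is unlikely to favour them, and broad primers with a moderate 26 cycles make so large an advantage for a single cluster unlikely. Bias could readily reorder the clusters below 5%, but that would not alter the main finding. Chloroflexi are also familiar abundant symbionts of many sponges.

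You could reasonably conclude that this Chloroflexi cluster is a prominent member of the pooled community and probably its most abundant bacterial type at this resolution. It supplies about 30% of recovered sequences, at least six times as many as any other, with the remainder spread over many smaller clusters. Report that figure as a share of pooled reads, and put this organism first on your list for cultivation.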